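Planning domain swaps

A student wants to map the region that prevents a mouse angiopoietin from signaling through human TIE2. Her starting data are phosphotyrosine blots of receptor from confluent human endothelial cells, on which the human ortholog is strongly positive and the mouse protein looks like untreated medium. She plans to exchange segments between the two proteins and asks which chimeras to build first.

Blots average all cellular TIE2, so weak activation restricted to junctions can look like none. The species barrier she hopes to map may not exist. Before cloning, she should stimulate confluent cells for an hour, stain phosphorylated and total TIE2, and calculate their background-subtracted ratio inside junctions traced without viewing the phospho channel. Angiopoietin-1 serves as the positive control. If the mouse protein consistently exceeds vehicle over at least three independent experiments, it does activate human TIE2. Her chimeras would then address signal strength, with oligomerization one possible explanation.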